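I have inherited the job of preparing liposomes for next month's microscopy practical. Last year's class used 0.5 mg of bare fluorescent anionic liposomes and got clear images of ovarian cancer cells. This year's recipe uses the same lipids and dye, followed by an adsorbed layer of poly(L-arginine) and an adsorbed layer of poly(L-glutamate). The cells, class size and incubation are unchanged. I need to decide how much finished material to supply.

A hurried estimate that treated every poly(L-glutamate) coat as a shield would have me making ten times too much. That allowance belongs to chains densely grafted by one end, which probably stand out as a hydrated brush and keep the liposome from contacting cells. My recipe lays the chains over a polycation, so there is no end-grafted brush to compensate for.

I will supply the usual 0.5 mg of finished material, measured as lipid, and allow for normal preparation losses. This layered format may even give around ten times the association of bare liposomes. That figure comes from bulk fluorescence in one ovarian line, so I won't cut the supply on the strength of it.

At the routine rehearsal, I will put bare and layered liposomes on cells at last year's dose, with an untreated well beside them. I will image all three with identical, unsaturated settings, subtract autofluorescence and account for particle brightness. If the cells look healthy and the images are clear, the class can use the existing dosing instructions.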